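A biochemist would naturally assume that extracting an unwanted reagent from blood leaves a cleaner sample. Yet after chloroform extraction, an enzyme assay underestimates oxidized glutathione against unextracted standards. Some solvent probably stays dissolved and inhibits the enzyme.

Similarly, more nuclear extract ought to mean more DNA repair activity, but the measured activity can fall, probably because bystander proteins block the small supply of test DNA. In each case, something delivered with the target obstructs its detection.

**Exercise**

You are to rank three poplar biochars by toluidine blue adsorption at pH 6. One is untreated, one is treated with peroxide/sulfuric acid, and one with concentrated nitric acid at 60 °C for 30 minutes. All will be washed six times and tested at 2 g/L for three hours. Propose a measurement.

**Solution**

Each supernatant delivers leftover dye together with anything leached, so dye may escape detection. Leachate takes the place of the chloroform or bystander proteins, and a leaching char would probably rank too high.

Here the interference is spectral. Even well-washed nitric-treated char can release fragments that appear to bind dye, red-shifting its band around 35 nm. A biochar-only blank accounts for their color alone, so single-wavelength percentages must wait.

Shake each char without dye at 2 g/L for three hours and centrifuge. Scan this leachate, the test supernatant and a dye-only control. Calculate adsorption only where the blank-corrected band matches the control in position and shape. Exclude any char that shifts it, and report why.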